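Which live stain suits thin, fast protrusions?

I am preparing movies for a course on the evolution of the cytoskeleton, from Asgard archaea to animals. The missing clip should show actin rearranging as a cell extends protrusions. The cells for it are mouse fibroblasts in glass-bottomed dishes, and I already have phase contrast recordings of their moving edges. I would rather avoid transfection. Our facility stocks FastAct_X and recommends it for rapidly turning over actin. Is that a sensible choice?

Go ahead with FastAct_X, following the supplier's instructions for mammalian cells. A probe's reputation becomes misleading when you carry it over to Asgard archaea. In living Lokiarchaeum, FastAct_X hardly gives a signal, and the original FastAct is the one to use. Your clip shows mouse fibroblasts, however, which have the eukaryotic actin these probes were developed for. The archaeal ranking therefore gives you no reason to switch. As with any live stain, keep the dose and illumination low, and check that the edges still move as they do in your unstained recordings.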